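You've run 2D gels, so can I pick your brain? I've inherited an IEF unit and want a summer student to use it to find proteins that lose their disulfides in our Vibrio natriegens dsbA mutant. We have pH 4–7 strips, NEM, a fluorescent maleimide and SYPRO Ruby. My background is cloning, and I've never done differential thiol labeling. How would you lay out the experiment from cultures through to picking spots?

I haven't run gels myself, but the approach I'd use is to block free thiols, reduce the disulfides and label the newly exposed cysteines. Candidates lose fluorescence relative to SYPRO Ruby in the mutant.

- Grow four cultures per strain in cystine-free defined medium with about 1.5% NaCl. At OD600 0.4, which arrives quickly, add TCA to 10%, then wash pellets with acetone.
- Also grow both strains from thin inocula in completely filled screw-cap tubes, comparing strains within each condition. In aerated E. coli, some substrates oxidize without DsbA and get missed. Vibrio may differ, so pilot one pair in well-buffered glucose medium, quenching before growth levels off.
- Block for an hour in 50 mM NEM, 1% SDS and 100 mM HEPES, pH 7. Precipitate and wash thoroughly.
- Reduce with 10 mM DTT for 30 minutes, precipitate and wash again, then label with 0.5 mM dye for an hour in darkness. Check that the dye is uncharged, or spots will move.
- Clean up, since salt and SDS ruin focusing. Load about 100 µg per 11 cm strip in urea/thiourea/CHAPS, never heated, and follow the strip maker's program. Equilibrate and run SDS-PAGE.
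- Scan the maleimide before staining with Ruby. Pick spots whose ratio reproducibly falls twofold, cutting from wild-type gels for MS. Include vanished spots, because unoxidized substrates are often degraded.

Have the student start on ordinary 1D gels, where a control without DTT should be nearly blank, then practice focusing unlabeled lysate. If cytoplasmic proteins swamp the pattern, try periplasmic extracts made with NEM present. Basic substrates will need pH 3–10 strips.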